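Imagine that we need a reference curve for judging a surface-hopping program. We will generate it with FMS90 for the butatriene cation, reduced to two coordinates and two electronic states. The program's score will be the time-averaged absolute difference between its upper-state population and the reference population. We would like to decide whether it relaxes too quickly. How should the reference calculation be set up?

Write the reference population as R(t) = P(t) + e(t), where P is the converged population and e is the basis error. Even a program that reproduced P perfectly would be charged the time average of |e|.

That error grows when useful children are refused. FMS90 accepts a child only if

parent overlap at spawning > omax, and

largest overlap with existing functions after back-propagation < omax.

As omax approaches one, the first inequality becomes hard to satisfy. As it approaches zero, the second does. Neither direction leads to a complete basis. In this model, 0.9 and 0.1 both delay transfer, making e positive during the decay. A reference supposedly improved by raising omax could therefore make a correct program look too fast.

To reduce e, choose omax within about 0.4–0.6, taking 0.6 here, and set poptospawn to 0.01 or less. Then decrease csthresh with fixed initial conditions until R(t) stops changing. This step can matter more than omax, because high csthresh sharply delays decay. Score the surface-hopping program against that final curve.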